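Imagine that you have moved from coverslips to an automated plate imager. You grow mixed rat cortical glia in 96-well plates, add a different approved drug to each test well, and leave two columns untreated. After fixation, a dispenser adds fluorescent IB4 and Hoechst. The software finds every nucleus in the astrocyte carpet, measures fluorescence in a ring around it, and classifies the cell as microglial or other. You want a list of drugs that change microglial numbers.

Think about what that ring contains. Around the nucleus of a round, activated microglial cell, it holds plenty of lectin. Around a ramified cell's nucleus, it may look just like an astrocyte, so the software files it under "other." Drop the cutoff and you start admitting astrocytes. If two thirds of your control microglia were ramified and missed, a drug that simply rounded them all would seem to triple the population. Imaging more wells would only make that wrong answer more precise.

So give the instrument an Iba1 or CD11b channel. Adjust the antibody on untreated wells until you see slender branches, lock the settings, and sample at least ten random sites per well. Count nuclei inside antibody-positive bodies and select your hits from that total. Use IB4 to report what share of those cells are round and bright.

We have only qualitative evidence for the missed cells, so check your own plates. Run both classifiers on double-stained, untreated wells, and ask how many antibody-positive cells of each shape the lectin recovered.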